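Fluorescent sensor bacteria are used to find substances that puncture membranes. Damage shifts the ratio of two peaks in their spectrum. Acidic, lactate-rich culture fluid, however, can dim the signal and erase both peaks, by an unknown mechanism, even in strong buffer.

The protease Alcalase is used to digest blood plasma. Small solutes in the plasma, possibly salts, reduce the measured cleavage, even when plasma and enzyme are diluted together. The chemistry differs, but in both cases the rest of the sample depresses the response despite an apparently adequate precaution.

**Worked case**

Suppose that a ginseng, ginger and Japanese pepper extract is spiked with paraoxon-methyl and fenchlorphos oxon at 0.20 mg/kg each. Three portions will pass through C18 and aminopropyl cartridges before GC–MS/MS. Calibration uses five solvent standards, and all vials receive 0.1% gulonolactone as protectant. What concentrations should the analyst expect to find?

Here too the target arrives in a mixture, whose other components can reduce a signal without touching the standards. Herbal constituents correspond to the culture acids and plasma solutes, while the protectant offers the same false comfort as the buffer. Residues could therefore be understated.

Analogy cannot say which compounds suffer, and oxons are normally expected to read high. These two are known exceptions in this preparation, so expect about 0.10 mg/kg. Moreover, the precaution may be part of the trouble: gulonolactone combined with matrix may suppress them, although it improves profenofos and deltamethrin.

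Compare post-cleanup spikes with solvent standards in triplicate, with and without protectant. For failing compounds, try a separate protectant-free injection or matrix-matched calibration, accepting either only if an independent spike at the limit returns 70–120%.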